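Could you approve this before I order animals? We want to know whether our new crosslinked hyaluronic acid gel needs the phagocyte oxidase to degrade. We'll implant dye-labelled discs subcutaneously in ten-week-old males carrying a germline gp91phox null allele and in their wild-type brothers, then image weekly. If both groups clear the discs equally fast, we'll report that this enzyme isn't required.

You'd be ruling something out because taking it away made no difference, so I first asked how completely it will be gone. Whatever an intervention leaves behind may carry on the job. Fly neurons given a death gene, for example, linger for days and possibly go on guiding their neighbours.

In implant work, that trouble arises with neutrophil-depleting antibodies. Gels keep degrading, probably because the few cells still arriving make enough oxidant, and neutrophils get dismissed without a test of their function.

But that requires some cells to retain the activity you meant to remove. Your mutation is inherited, and the gene is on the X chromosome, so these males have no working copy in any cell. Every phagocyte recruited, on the first day or the last, lacks the enzyme.

Order the mice and run it as written. Normalise each disc to its early signal and compare times to half that value. Equal clearance would support your statement that this oxidase isn't required.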